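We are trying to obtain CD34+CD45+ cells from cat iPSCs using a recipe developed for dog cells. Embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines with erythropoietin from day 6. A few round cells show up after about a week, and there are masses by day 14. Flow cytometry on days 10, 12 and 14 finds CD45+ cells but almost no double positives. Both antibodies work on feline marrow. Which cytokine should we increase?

A flow profile records only the cells present that day, and these cultures pass through short stages. With dog cells on this recipe, CD34+CD45+ cells emerge around days 6–7, alongside the first round cells, and can disappear by day 9 while CD45+ cells persist. Later wells fill with erythroid cells. All three of your samples may therefore have come after the population you want.

Leave the cytokines alone and look earlier. Stain sister wells every day from day 5 to day 9, with plating as day 0. Test the floating cells and the gently dissociated adherent layer separately, and keep the floating cells when you change medium on day 6. Multiply viable cells per well by the double-positive fraction, then harvest on the day with the highest yield. My first guess is day 7, or about a day after round cells appear.

The dog timing comes from one protocol and apparently one line, and it may not transfer to cats. If your yield is highest at either end of the series, extend the series in that direction.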